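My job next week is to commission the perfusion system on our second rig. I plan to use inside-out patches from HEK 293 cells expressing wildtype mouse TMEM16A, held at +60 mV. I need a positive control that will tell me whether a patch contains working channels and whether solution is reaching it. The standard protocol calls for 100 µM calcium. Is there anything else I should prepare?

The thing to consider is whether working channels could ignore my control solution. That happens with a severe calcium-site mutant such as D734R, which stays closed even in 10 mM calcium. For that construct I would make up 10 mM CdCl₂ without chelator before judging whether channels were there.

But these cells will express wildtype, and 100 µM calcium opens wildtype fully at this voltage. Cadmium is around a thousand times weaker on it and does little at 100 µM. Using it would make a simple perfusion test harder to read and leave me with toxic waste for no benefit.

So I need just two reservoirs, one calcium-free and one with 100 µM calcium. I'll excise into the first, take a baseline at +60 mV, switch to the second and then switch back. A current that rises and falls with the switches answers both of my questions. If I see nothing, I'll check the flow, the transfection and whether the patch has closed into a vesicle. I'm keeping the standard calcium control.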